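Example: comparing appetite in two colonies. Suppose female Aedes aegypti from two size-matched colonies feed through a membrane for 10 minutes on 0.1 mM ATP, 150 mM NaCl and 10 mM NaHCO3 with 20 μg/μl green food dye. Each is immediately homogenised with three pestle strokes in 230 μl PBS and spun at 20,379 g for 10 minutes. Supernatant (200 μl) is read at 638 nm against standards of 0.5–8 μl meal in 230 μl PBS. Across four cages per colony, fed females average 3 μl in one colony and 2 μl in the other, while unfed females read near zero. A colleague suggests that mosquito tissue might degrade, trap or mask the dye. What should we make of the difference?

The standards contain no mosquito, so any dye lost to tissue would make meals read low. However, an equal proportional loss in both colonies would preserve their ratio. To turn equal meals into readings of 3 and 2 μl, one colony would have to yield a third less of its dye than the other.

That is implausible here. Typical green food dyes are stable, highly water-soluble compounds, and immediate homogenisation leaves little time for metabolism or excretion. A distended abdomen ruptures easily, and a few milligrams of tissue in 230 μl of PBS should retain only around one percent of the liquid, similarly in size-matched females. Masking is also unlikely, because the spin removes scattering debris, mosquito pigments absorb weakly at 638 nm, and unfed females read near zero. Those blanks do not test recovery, although spiking unfed homogenates with a known meal volume would do so if exact absolute volumes mattered.

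The difference should be taken as real. Among females that fed, one colony swallowed about 1 μl more, or roughly 50% more, under these conditions.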